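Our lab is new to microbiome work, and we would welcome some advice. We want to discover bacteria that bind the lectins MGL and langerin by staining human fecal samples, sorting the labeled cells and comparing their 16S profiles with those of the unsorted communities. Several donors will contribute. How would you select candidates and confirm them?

Most people would begin by discarding everything undetected in the unsorted samples and ranking the remainder by enrichment. The ranking is useful, but the discarding loses leads. Some of those variants recur in positive fractions, and cultured strains matching them can bind specifically, however much they resemble contaminants.

Score only variants with a measured input, and list the recurring extras separately. To prioritize that list, sequence equal numbers of positive and negative events from one stained sample and favor variants concentrated among the positives. Include a stained and sorted no-sample blank to flag outside sources.

The decisive work is in pure culture. Test all species matching a chosen variant, because they can differ in binding. Use flow cytometry with 2 mM CaCl₂, staining at 25 µg/mL lectin and through a 0–50 µg/mL range. Insist on inhibition by sugar (100 mM GalNAc for MGL or 20 µg/mL mannan for langerin) and, separately, by 10 mM EGTA.

This tells you whether each strain binds as grown, without showing that it was sorted or inhabits a donor. Present the confirmed strains and the detected sequences as separate results.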